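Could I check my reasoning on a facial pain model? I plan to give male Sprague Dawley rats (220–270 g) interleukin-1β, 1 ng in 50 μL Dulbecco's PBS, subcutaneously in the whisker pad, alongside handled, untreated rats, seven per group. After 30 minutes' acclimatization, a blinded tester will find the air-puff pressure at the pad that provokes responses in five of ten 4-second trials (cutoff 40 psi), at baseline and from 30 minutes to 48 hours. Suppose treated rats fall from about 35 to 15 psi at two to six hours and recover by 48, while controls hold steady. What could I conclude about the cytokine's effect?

The treated rats receive a puncture, a fluid bleb and buffer as well as cytokine, so the main question is whether injection alone could lower thresholds by 20 psi for hours. Dulbecco's PBS is isotonic and near neutral, with roughly physiological potassium, so it should not excite nociceptors appreciably. A fine needle and 50 μL of fluid can cause tenderness, but this should be mild and greatest early. A fall of more than half at two to six hours fits inflammatory sensitization much better.

Tube and syringe surfaces can adsorb protein at 20 ng/mL without carrier. That would reduce the delivered dose, but could not create the effect. Restraint and repeated puffs might sensitize the animals, but the steady controls argue against that.

The result would show that the injection produces reversible mechanical allodynia, with interleukin-1β very probably responsible for most of it. That attribution rests on the size and timing of the response, since untreated controls cannot measure the injection's own contribution. The 20 psi fall should therefore be reported as the effect of cytokine injection relative to no treatment. Adding a group given 50 μL of the same buffer would establish the cytokine's own share.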